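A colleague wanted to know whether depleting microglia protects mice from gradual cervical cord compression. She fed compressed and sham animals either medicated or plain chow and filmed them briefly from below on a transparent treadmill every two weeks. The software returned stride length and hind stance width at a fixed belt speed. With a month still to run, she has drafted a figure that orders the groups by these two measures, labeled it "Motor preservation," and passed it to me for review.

The customary reading treats short, wide steps as weakness, but mice guarding painful paws step that way too, on a belt as on a walkway. If the chow spares movement while heightening pain, her figure could put the most capable compressed group last.

I recommend adding sensory tests to every remaining session, shams included. She should acclimatize the mice for an hour, count withdrawals to ten touches per paw with a 0.4 g von Frey filament, and average three tail flick latencies. Any missing baselines should be acknowledged.

The motor figure should instead show endpoint swimming and rotarod relative to diet-matched shams. Water at 25–30°C takes weight off the paws, and speed is distance divided by time during continuous swims clear of the walls. Rotarod training must also wait until the end, in case it acts as rehabilitation.

Poor gait in hypersensitive mice that perform better suggests guarding, whereas poor performance throughout supports weakness. Evidence for the guarding explanation is limited, so she should film again under a non-sedating analgesic and see whether the steps normalize.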